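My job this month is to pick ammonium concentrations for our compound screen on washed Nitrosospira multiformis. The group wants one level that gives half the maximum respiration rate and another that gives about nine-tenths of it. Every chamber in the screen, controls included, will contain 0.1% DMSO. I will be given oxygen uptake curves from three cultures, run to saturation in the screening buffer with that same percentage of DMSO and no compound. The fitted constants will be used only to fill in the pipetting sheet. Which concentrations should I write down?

I should first be clear about what these constants have to describe. In brief respiration measurements on washed cells of this species, 0.1% DMSO pulls both apparent Km and Vmax down by roughly a third, and the curves still look fine. Labs do not all get the same result, so if I wanted the cells' own kinetics, I would have to check complete curves with and without the solvent.

But I am choosing concentrations for chambers that will all contain this very dose. Whatever DMSO does in our hands, it will do in both the preliminary curves and the screen. A solvent-free Km would describe a condition we won't be screening in, so the curves I am getting are the right ones.

First, I will confirm that their pH, temperature and washing procedure match the screening protocol, and that each curve levels off.

Second, I will turn the oxygen slopes into rates per unit of biomass and fit each culture to v = Vmax × S/(Km + S), with S as the ammonium concentration. I will look over the residuals and then average the three estimates of each constant.

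Third, I will rearrange the equation. To get a fraction f of the maximum rate, I need S = Km × f/(1 − f). Half the maximum therefore calls for S = Km, and nine-tenths calls for S = 9 × Km.

Fourth, I will use Vmax to work out the oxygen slope to expect at our cell density, so that the operators know what a normal control looks like. Each compound will be judged against that DMSO-only control.

Finally, I will note on the sheet that the constants were measured in 0.1% DMSO. I will use the fitted Km as it stands and write down Km and nine times Km as our two levels.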